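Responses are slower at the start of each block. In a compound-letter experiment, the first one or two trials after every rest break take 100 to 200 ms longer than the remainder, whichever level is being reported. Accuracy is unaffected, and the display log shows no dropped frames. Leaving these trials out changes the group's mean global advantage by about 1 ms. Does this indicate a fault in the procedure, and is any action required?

No, this does not indicate a fault, and no correction is required. Slowing on the first trial or two after a break is a familiar restart cost, as people settle their gaze, recall the task and regain their response rhythm. Yours affects both levels, spares accuracy and shifts the global advantage by only 1 ms, so your conclusion stands either way.

For these data, keep to your planned analysis. If that included every trial, leave them in and add a sentence such as, "Responses were slower on the first one or two trials of each block; excluding these changed the mean global advantage by approximately 1 ms."

If you run the experiment again, there are three optional refinements:

1. Begin each block with two warm-up trials, marked in advance for exclusion, so that you lose nothing from the balanced design.
2. Give a countdown of about three seconds after each break, with a reminder of the target level, so that fingers and eyes are in place.
3. Randomise trial order afresh for each participant, so that no condition consistently takes the slow opening positions.

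If you are still collecting data, finish with the procedure as it is.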